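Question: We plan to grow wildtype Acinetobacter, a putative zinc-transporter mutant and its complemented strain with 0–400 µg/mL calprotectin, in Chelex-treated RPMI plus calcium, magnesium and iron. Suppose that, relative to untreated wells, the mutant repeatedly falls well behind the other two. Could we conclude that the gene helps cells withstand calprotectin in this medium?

Best answer: Your medium is stripped down, and an overlooked shortage can hold back even capable organisms. Worm larvae, for instance, can stall on modestly diluted heat-killed bacteria, probably because heating destroys nutrients.

Here the candidate is manganese, which calprotectin captures along with zinc. Losing it can slow wildtype too, hiding a zinc-uptake defect. People hunting such defects therefore add 25 µM manganese and no zinc, a benefit they must check because laboratories' results differ.

But that shortage misleads by erasing a difference, and you are supposing a clear one that complementation repairs. The gap might be understated, but your claim doesn't depend on its size or on which metal is responsible. Run it as planned and, given that result, draw your conclusion.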